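A rule written for typical examples throws out the real exceptions. I met this while reading about male-sterile maize. To trace a fertility-restoring mutation, one might require it in every fertile descendant. But new restorers arise at other genes, so the right candidate can fail. Better to tolerate a few exceptions and test them separately. That seems good advice for any absolute criterion.

Now for my own job.

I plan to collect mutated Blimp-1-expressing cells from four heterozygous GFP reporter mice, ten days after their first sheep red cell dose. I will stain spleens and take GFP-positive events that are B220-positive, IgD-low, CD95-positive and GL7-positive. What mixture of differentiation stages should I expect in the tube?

I too am insisting on one trait in every case, which will make my survivors look more typical than the population. GL7 is my required mutation, and cells well along toward becoming plasma cells are my exceptions. The biology differs: they apparently lose GL7 as Blimp-1 increases. I should expect mutated cells, skewed toward early stages, with a shortfall I can only measure.

Simple tolerance won't do, because cells lacking GL7 are of two sorts. The GFP-bright ones are mutated, while the dim ones are mostly germline. I'll keep the other three markers, display GL7 against GFP, and collect GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells. I'll reject GL7-negative dim cells, sequencing a few to check that decision.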